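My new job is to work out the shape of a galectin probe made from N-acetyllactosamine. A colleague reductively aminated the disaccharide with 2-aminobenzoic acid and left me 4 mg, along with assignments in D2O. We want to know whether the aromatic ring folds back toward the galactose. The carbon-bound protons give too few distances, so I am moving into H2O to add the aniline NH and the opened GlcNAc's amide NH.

Ordinarily I'd compromise at pH 7.5 to 8 using tabulated exchange rates, but those can underestimate both the aniline's exchange and the amide's tolerance of base. Instead I'll titrate from 6 to about 10 at the acquisition temperature, taking small steps above 8.5. My favorite is 9.4, though it's borrowed from a lone hyaluronan conjugate and needs checking here. The NOESY goes wherever the fainter NH is clearest. Afterward, matching proton and carbon shifts there and at pH 6 would justify using the structure for our neutral binding assays.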